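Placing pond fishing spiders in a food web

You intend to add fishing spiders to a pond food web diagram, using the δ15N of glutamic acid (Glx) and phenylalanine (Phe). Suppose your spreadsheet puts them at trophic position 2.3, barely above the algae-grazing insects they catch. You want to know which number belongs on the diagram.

Feeding steps need not widen Glx−Phe equally. Streamside wolf spiders and long-jawed orb weavers appear to add roughly 2‰ instead of 7.6‰, so standard estimates probably run three quarters of a level low.

This isn't established for fishing spiders. Where their diet has one source, subtract the lowest-level prey's Glx−Phe from theirs, with several replicates and ideally another predator for comparison. If the gap is near 2‰, use TP = 2 + (Glx−Phe − β − 1.89) / 7.64, where β is the producers' difference and 1.89‰ the working spider step. If it is unclear or near 7.6‰, which hidden steps could cause, show both that estimate and the standard one.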